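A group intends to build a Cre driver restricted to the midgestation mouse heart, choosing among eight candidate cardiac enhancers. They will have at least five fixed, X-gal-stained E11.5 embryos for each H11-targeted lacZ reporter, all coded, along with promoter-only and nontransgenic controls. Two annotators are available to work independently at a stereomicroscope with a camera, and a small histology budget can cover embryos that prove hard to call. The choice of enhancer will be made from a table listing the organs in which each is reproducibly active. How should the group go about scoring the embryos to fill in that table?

Eight enhancers at five embryos each give at least forty specimens before controls. Two people can inspect that many whole in a day or two, whereas serial sectioning would produce hundreds of sections per embryo. Histology is the limiting resource, so it should go where an error would change the choice.

An E11.5 embryo is several millimeters long and, once fixed, fairly opaque. The heart bulges near the surface and is easy to score, but the foregut, lung buds and other deep structures lie behind hundreds of micrometers of scattering tissue, some directly behind a heart that may be dark blue. A small or weak internal domain could be invisible, and both annotators would confidently agree that the embryo was heart-only. It would never be sent for histology as hard to call. This matters especially for Cre, because modest expression in a few progenitors can permanently mark much of an organ.

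Other risks are better covered. Targeting H11 largely removes position effects, five embryos allow reproducibility to be judged, and the two controls reveal promoter background and endogenous staining. Coding limits expectation bias. X-gal generally penetrates adequately at this stage, so internal stain should be there to find on sections. Replication and blinding, however, cannot expose a domain that is hidden in every embryo.

The annotators should independently score and photograph all coded whole mounts from standard views against a fixed organ list, calling activity reproducible when it exceeds controls in a majority of embryos. Deep organs without visible stain should be entered as unresolved. The histology budget should then go to spaced sections through about three embryos from the best apparently heart-restricted enhancer, with a promoter-only control, however unambiguous they look from outside. If the sections show reproducible enhancer-driven staining outside the heart, the group should record it and section the next candidate. If they are clean, it should mark those organs negative and build the driver from that enhancer.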